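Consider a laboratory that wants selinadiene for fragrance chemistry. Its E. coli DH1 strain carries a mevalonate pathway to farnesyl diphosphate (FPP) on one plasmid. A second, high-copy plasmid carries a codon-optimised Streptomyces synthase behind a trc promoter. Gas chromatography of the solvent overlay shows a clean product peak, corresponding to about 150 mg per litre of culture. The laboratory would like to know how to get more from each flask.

Begin by making more synthase. Even with optimised codons, high copy number and a strong ribosome-binding site, trc can supply too little enzyme to keep pace with the pathway. Leftover FPP inhibits mevalonate kinase, so the shortage probably slows the upstream steps too. Richer medium does not address this imbalance, which can cost about two-thirds of the attainable titre.

First, place the synthase alone under T7 on a ColE1-type plasmid and move to DH1(DE3). Plain DH1 lacks the necessary T7 RNA polymerase. Keep the pathway to FPP under a moderate promoter, such as lacUV5, on a medium-copy p15A plasmid.

Second, build a trc control with the same host and upstream plasmid. Compare the strains at several IPTG levels before refining the medium. Because IPTG induces both modules, it cannot set their balance independently.

Third, sample at 24, 48 and 72 hours. Allowing for solvent evaporation, calculate:

Titre = overlay concentration × overlay volume ÷ aqueous culture volume.

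Where possible, measure soluble synthase and intracellular FPP as well. More enzyme, less FPP and more product together indicate that the synthase was limiting. Persistently high FPP suggests poor folding or slow catalysis, whereas low FPP without a gain suggests short precursor supply or expression burden.

Finally, grow the better strain in Terrific Broth with 4% glycerol, filling a quarter of the flask. Add one-fifth volume of nonane and culture at 30°C for 72 hours after induction. These conditions are workable, though not necessarily optimal. Dry the overlay, evaporate it under reduced pressure and purify on silica with hexanes. Nonane is much easier to remove than dodecane.

A bacterial synthase may give roughly triple the titre, while a plant enzyme may gain only a fifth. The evidence covers few enzymes, so retain the control for each new one, and do not assume a benefit in strains relying solely on the native MEP pathway.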